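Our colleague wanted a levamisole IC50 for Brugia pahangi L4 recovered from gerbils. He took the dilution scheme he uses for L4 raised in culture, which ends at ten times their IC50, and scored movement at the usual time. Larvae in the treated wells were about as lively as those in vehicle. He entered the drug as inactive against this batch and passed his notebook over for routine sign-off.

The entry should say only that the IC50 exceeds the highest concentration tested. His range assumed that rearing conditions leave sensitivity unchanged. In the related heartworm, cultured L4 stay mobile while developing poorly, and host-reared larvae can be far harder to immobilise, by around a hundredfold for some drug responses. That evidence is narrow and supplies no conversion factor for Brugia, so he needs to measure the difference.

The main change for the repeat is to extend the series to 300–1,000 times the cultured IC50, if solubility in complete medium permits. He could use 1, 10, 30, 100, 300 and 1,000 times that value, plus a matched vehicle. Cultured larvae of the same age should be tested concurrently, with body length and moulting compared to see whether development differs.

If immobility spans 50%, he can fit percentage immotile = bottom + (top − bottom) × C/(IC50 + C) for concentration C, marking the result approximate unless it plateaus. Another flat response would raise the lower bound without showing that the drug fails in animals.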